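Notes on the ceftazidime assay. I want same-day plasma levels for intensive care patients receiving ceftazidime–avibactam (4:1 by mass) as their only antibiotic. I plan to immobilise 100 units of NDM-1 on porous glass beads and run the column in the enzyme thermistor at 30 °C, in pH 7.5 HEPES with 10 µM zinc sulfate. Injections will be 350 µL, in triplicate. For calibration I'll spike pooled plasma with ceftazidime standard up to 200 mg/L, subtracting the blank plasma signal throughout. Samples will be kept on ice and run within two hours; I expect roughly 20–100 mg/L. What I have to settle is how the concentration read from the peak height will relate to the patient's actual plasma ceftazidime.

The concentration read from the peak should closely match the patient's total plasma ceftazidime, within ordinary assay error and with no correction for avibactam.

The peak measures heat released as NDM-1 opens the β-lactam ring. A β-lactamase inhibitor in every sample might seem likely to suppress it, but avibactam works by acylating an active-site serine. NDM-1 uses zinc instead and is not meaningfully inhibited at therapeutic concentrations. Could avibactam contribute heat of its own? It is present at a lower molar concentration than ceftazidime, and NDM-1 hydrolyses it so slowly that little should react during passage through the column.

The expected 20–100 mg/L is roughly 35–180 µM and lies within the calibration range. The large enzyme load and added zinc favour consistent conversion, while plasma standards and blank subtraction account for the general matrix response. Two hours on ice should cause negligible loss, and no other antibiotic is present to act as a substrate. I'll read the mean blank-corrected peak from the calibration curve and report it in mg/L.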